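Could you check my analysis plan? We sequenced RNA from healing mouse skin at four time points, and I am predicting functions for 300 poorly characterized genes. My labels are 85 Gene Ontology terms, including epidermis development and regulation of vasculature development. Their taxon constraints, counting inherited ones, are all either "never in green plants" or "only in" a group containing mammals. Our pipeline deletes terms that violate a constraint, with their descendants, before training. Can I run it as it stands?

Set the target taxon to mouse and run the usual filter. Mice satisfy every constraint you listed, so all 85 labels should survive.

Deleting whole branches causes trouble when a term curated for your organisms sits beneath, or regulates, a term forbidden to them. That happens in plants, where curators have used some epidermal and vascular terms whose broader processes were defined around animals. There it is worth building an allowed set upward from experimental annotations across the clade. Your constraints already include the inherited ones, and none excludes mouse, so there is no forbidden ancestor to take a valid label with it.

Proceed as planned.

1. Confirm that the filter returns 85 terms. If it returns fewer, check the taxon identifier and ontology release.
2. Check that each label has enough positive training examples.
3. Train the model and evaluate it on held-out experimental annotations.
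4. Report the predictions for your 300 genes under the labels the model assigned, as hypotheses for follow-up.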